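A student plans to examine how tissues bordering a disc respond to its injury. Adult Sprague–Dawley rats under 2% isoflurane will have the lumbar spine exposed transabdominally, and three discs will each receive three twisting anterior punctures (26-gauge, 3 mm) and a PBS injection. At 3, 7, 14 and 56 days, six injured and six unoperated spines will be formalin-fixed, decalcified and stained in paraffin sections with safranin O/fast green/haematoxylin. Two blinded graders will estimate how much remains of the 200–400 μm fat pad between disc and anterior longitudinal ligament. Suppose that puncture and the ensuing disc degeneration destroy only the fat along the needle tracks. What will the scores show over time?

If this study misled you, the likeliest hidden step would be the exposure, because unoperated spines cannot separate opening the abdomen from puncturing the disc. Retraction can bruise or devascularise fat. However, this pad lies beneath the anterior longitudinal ligament, while the bowel, vessels and retroperitoneal tissue being displaced lie in front of it. Widespread loss would require stripping, crushing or cauterising the ligament, which is unlikely with ordinary blunt exposure. An exposed but unpunctured neighbouring level, if available, would provide a check.

Section position matters more to the size of the score. A 26-gauge needle is about 0.46 mm wide, so three tracks could cross roughly a third of a disc face 3–4 mm across. A sagittal section along a track could show almost no fat while one beside it looks normal, so the student should sample across the width.

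On your assumption, expect partial, track-centred loss by day 3, persisting at about the same level through days 7, 14 and 56. The defects may become clearer as dead fat is removed and replaced by scar, but loss should not spread as the disc degenerates. Fat away from the tracks and in unoperated spines should remain intact.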